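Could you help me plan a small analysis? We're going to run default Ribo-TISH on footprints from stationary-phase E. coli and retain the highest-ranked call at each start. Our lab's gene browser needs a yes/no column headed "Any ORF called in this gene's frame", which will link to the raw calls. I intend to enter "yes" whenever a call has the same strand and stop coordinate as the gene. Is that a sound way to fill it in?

Yes, it is. Your pipeline often produces short calls nested within bacterial genes, and these make stop matching misleading when someone claims to have recovered the genes themselves. That claim needs substantial reciprocal overlap. Your column asks only whether anything was called in the gene's frame, so a short in-frame call is a legitimate "yes", and a shared stop establishes it.

List each call's chromosome, strand and stop, using the same coordinate convention as your annotation. Look up every gene in that list, and enter "yes" wherever there is a match.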